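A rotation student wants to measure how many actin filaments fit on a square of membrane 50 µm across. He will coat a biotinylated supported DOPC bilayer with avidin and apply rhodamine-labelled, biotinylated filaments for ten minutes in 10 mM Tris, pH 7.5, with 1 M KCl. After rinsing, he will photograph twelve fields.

**What will his photographs show?**

They will be almost empty. Avidin-coated bilayers capture hardly any biotinylated actin under these conditions.

**What should he change?**

He should use 50 mM KCl, which covers this surface densely within minutes. Native streptavidin is the coating that needs 1 M, while neutravidin works at both concentrations.

**What if he wants another buffer?**

He should test it alongside 50 mM KCl, pairing each with a surface blocked with free biotin, and accept it if only the unblocked surface fills. Whenever he changes salt after loading, he should count again.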